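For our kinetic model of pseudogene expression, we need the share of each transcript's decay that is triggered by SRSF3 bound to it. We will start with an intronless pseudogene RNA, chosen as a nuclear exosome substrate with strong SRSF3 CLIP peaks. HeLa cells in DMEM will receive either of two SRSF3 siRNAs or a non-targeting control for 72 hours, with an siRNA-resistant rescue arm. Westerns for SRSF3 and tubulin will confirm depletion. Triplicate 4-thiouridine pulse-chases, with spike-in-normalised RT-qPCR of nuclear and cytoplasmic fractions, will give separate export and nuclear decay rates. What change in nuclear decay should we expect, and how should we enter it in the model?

I need the decay caused by SRSF3 sitting on this RNA, whereas the experiment measures decay in cells that have lacked SRSF3 for up to three days. If bound SRSF3 recruits the exosome, I expect nuclear decay to slow, but CLIP peaks establish only occupancy and give me no effect size.

Several complications are already covered. Two siRNAs and rescue address off-target effects, and the westerns establish depletion. The chase separates decay from altered transcription. SRSF3 is also an export adaptor, but with clean fractions the separate export rate should keep me from mistaking retention for stabilisation.

I cannot assume, though, that the decay machinery is equivalent between arms. SRSF3 controls splicing, polyadenylation and export of many RNAs, including those encoding other RNA-processing factors, and its loss impairs proliferation. Depletion could change the supply of exosome cofactors or the load of competing substrates. My transcript could then decay more slowly even if its own bound SRSF3 did nothing. Being intronless offers no protection from this, and rescue would reverse direct and indirect effects together. Since indirect effects could run either way, the knockdown difference is not even a bound.

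To isolate binding, I need to remove it from this RNA while leaving the cell intact. I would therefore compare wild-type and binding-site-mutant transcripts, expressed from the same genomic context, using the same pulse-chase. I would confirm loss of binding by CLIP-qPCR and, because mutations can disturb other elements, check that the difference between the constructs largely disappears after SRSF3 depletion.

The model then gets a basal nuclear decay rate from the mutant and a binding-dependent rate equal to wild type minus mutant, with export fitted separately for each. The share of nuclear decay is one minus the mutant-to-wild-type rate ratio, for this transcript only. Entering the knockdown difference instead would carry a substantial risk of attributing a cell-wide change in RNA turnover to bound SRSF3.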